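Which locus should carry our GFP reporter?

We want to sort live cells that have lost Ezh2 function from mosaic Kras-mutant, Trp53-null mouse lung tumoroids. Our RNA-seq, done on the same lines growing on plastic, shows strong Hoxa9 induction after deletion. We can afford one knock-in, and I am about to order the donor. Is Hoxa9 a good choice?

Choose the locus from tumoroid data, starting with Foxp2 as a candidate. A Hoxa9 reporter will probably stay dark. In this model, Ezh2 deletion switches Hox genes on in monolayers, but tumoroids retain H3K27me3 at those promoters and leave them unexpressed. The responders in 3D include tissue-lineage genes that shed the mark.

Before ordering, compare control tumoroids with knockouts verified by EZH2 blot. Require your locus to show clear induction and at least a halving of H3K27me3. The pattern rests on one mouse model, so test your own lines.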